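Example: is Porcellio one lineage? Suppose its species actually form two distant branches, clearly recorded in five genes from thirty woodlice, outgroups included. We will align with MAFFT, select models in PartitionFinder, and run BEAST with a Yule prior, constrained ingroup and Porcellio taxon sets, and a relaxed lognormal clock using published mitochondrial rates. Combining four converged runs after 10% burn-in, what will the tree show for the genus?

Five genes clearly recording two distant branches would normally dominate the analysis. The Yule prior, relaxed clock and substitution models can influence branch lengths and weak nodes, but they are unlikely to overturn such a strong signal. The published rates mainly set the timescale.

The Porcellio constraint is different. Constraining a taxon set to be monophyletic gives zero prior probability to every tree that separates its members, and no amount of sequence evidence can overcome that. All four runs will sample only trees in which Porcellio is united. They can converge well, and neither burn-in nor combining runs will expose the error. The conflict may appear only indirectly, as a deep split within the genus, unusual branch rates or distorted neighbouring relationships.

The tree will therefore show Porcellio as one clade with posterior probability 1.0, even though it is really two lineages. That support comes entirely from the constraint. To test the genus, the analysis should be rerun with Porcellio monophyly unenforced, retaining the ingroup constraint for rooting if justified. The two distant branches should then appear, and marginal likelihoods from constrained and unconstrained analyses can quantify the evidence against monophyly.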